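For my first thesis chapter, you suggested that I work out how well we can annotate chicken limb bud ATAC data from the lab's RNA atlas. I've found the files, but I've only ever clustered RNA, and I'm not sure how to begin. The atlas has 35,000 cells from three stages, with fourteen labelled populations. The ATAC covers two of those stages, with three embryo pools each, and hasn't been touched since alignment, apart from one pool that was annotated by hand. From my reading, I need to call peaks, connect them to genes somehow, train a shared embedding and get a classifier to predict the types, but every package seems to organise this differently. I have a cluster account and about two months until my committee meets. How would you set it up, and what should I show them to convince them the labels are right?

Start with Signac and Seurat label transfer, which needs no custom training.

- Spend two weeks on QC (TSS enrichment, fragment counts, doublets), MACS2 peaks and LSI clustering, dropping components that track depth. Match the atlas's genome build and annotation.
- Count fragments over gene bodies plus 2 kb upstream, then transfer labels stage by stage using CCA anchors.
- Reserve the hand labels for a final test, and ask how they were made, since they aren't ground truth.
- Try scGLUE if distinct populations transfer poorly. Train it without labels, then fit a classifier using 30 nearest neighbours on the RNA embedding, since adding a cell-type loss during training tends to lower its ATAC accuracy.

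Show your committee a confusion matrix against the hand labels, per-type precision and recall, consistency across pools, motif enrichment, and accessibility at markers withheld from transfer. Expect ectoderm, muscle and endothelium to separate readily. Mesenchymal subtypes may need merging, which is itself a result.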